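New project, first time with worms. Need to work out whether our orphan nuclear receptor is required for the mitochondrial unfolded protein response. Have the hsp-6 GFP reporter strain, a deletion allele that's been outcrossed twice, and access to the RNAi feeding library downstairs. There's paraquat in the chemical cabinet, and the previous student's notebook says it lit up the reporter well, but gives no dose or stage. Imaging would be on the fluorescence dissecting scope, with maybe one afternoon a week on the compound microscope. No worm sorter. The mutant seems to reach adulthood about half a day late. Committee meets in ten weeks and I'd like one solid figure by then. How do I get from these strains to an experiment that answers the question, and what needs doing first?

Compare stress-induced GFP in wild-type and deletion animals, and start crossing the reporter into the mutant now, since that takes about three weeks. Cross to wild type twice more in parallel, genotyping by PCR. Check chromosomes first: the usual reporter, zcIs13, is on V, as are many nuclear receptors, so you may need recombinants.

Meanwhile, sequence your RNAi clones and pilot the stress. I'd use cco-1 RNAi, which is usually more reproducible than paraquat. Feed synchronised L1s at 20°C on plates containing 1 mM IPTG and carbenicillin. Mix it 1:1 with empty vector, receptor RNAi or atfs-1 RNAi, which should block induction. For a second stressor, try 0.25, 0.5 and 1 mM paraquat plates from L3 for 24 to 48 hours. A reactive compound like paraquat might also reach the reporter by another route, so don't rule out your receptor on paraquat alone. If the two stressors disagree, try a third, such as spg-7 RNAi.

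In weeks five to eight, run three independent experiments with both genotypes, stressed and unstressed. Start mutants half a day early and match by stage, because stress may widen the delay. Your dissecting scope is fine if it has a camera. Line up 20 to 30 worms per condition in levamisole, fix the exposure below saturation and measure intensity in Fiji.

Confirm with qPCR for endogenous hsp-6, since transgenes can silence. If the cross stalls, that qPCR in the mutant plus the RNAi imaging still makes a solid figure.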